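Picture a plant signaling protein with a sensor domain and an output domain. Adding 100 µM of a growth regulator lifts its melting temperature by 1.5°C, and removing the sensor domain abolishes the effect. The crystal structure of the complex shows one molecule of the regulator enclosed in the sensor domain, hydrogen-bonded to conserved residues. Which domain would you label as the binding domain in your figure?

Dismissing this shift as mere stickiness would discard a sound assignment. That worry belongs to cases where small shifts stand alone, since detergent can imitate them. Those call for an equal concentration of detergent on each construct and an independent saturation test. You would check the detergent's effect yourself, because it can go either way and results vary among labs. Here, however, the structure already places one molecule in a defined pocket, and the truncation agrees. Label the sensor domain, and cite the melts as supporting evidence.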